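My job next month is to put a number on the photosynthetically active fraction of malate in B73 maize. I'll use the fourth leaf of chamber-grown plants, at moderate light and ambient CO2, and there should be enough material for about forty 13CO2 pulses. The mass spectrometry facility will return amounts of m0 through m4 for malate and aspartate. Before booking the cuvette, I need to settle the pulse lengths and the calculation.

Timing will matter more than anything else. If I spend every leaf on long pulses and take 100 minus the unlabelled (m0) plateau, I'll be counting malate that labels much more slowly than aspartate. That route can give around a quarter of the total when early labelling gives around a tenth. The slow portion might have nothing to do with photosynthesis, so I can only treat the plateau as a ceiling.

I'll therefore take four replicates each at 0, 5, 10 and 20 s and at 1, 2, 5, 30 and 60 min. That uses thirty-six leaves, each at steady-state photosynthesis before its pulse.

Two checks come first. Aspartate is my reference, so its m0 must fall in a single phase to less than 10–20% inside two minutes. And to test the labelling itself, the rates at which malate m1 and aspartate m1 amounts rise over 0–5 s should add up to net CO2 uptake or more.

Next comes the estimate. Each sample from 0–20 s becomes one point, with aspartate m0 (%) as x and malate m0 (%) as y. From y = a + bx, my active percentage is 100 − a. I'm assuming here that active malate labels as fast as aspartate. If C4 cycle malate is itself sluggish, I'll undershoot, so I can't claim this is the more accurate number.

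With total malate T, the active amount is T × (100 − a)/100. For corrected curves I'll take T × a/100 off the m0 amount, keep m1–m4 as they are, and redo the percentages. I expect m0 close to zero by two minutes and an m1 peak of about 75–90%, though that's partly built into the arithmetic and validates nothing.

Not every lab sees a big gap, even in maize, so I'll calculate both estimates from this one time course, with confidence intervals. Agreement would mean the plateau figure is fine. My default is to hand over the regression value, spell out its assumption, and list any higher plateau value as the upper bound.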